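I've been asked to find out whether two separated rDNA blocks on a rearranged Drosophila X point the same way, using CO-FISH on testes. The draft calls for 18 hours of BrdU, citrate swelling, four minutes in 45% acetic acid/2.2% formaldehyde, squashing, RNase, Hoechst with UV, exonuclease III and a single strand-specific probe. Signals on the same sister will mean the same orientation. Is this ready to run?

I'll be inferring orientation from a molecular state that I create on the slide, so I need to ask whether any other step could create it too. Treatments seldom confine themselves to their assigned task, and a detector can't tell where its target came from. I remember that PCR assays for splicing of the plant RNA bZIP60 give a small "spliced" peak from entirely unspliced template, probably because hairpins interfere with copying.

What could make single strands here without BrdU? The acid stands out. It probably breaks the backbone on either strand, and exonuclease would work from those breaks. Each block might then show on both sisters, and I would either lose the answer or wrongly report mixed orientations.

So the draft needs amending. I couldn't have deduced that so short a fixation matters, but in testis squashes 45% acid can give BrdU-independent signal even then. I'll substitute 13% acetic acid/4% formaldehyde, still for four minutes, treating it as a working recipe rather than a proven optimum. I'll also add unlabeled testes to the full run, and assign orientations only if those show essentially nothing.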